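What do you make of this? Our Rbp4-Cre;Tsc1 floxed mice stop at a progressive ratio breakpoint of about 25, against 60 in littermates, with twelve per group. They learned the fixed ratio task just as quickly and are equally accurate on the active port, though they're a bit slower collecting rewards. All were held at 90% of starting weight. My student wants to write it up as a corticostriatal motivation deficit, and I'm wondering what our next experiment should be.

It's a large effect, but I wouldn't call it motivational or corticostriatal yet. Slower collection could mean motor impairment or less hunger, and either can lower breakpoint while sparing easy fixed ratio performance. Rbp4-Cre also targets layer V broadly and recombines in liver, so Tsc1 loss there could make mutants sluggish or make 90% weight a different state for them. Littermates don't control for that.

I'd work in this order:

1. Reanalyze the timestamps. Slowing within bouts or timing out while still responding suggests motor limits, whereas normal bouts with longer pauses favor motivation. Add grip strength and open field, remembering that low activity can also be systemic.

2. Check hunger and metabolism. Compare free intake of the reward, body composition, glucose and ketones, both fed and on your usual restriction. Test liver, pancreas and fat for the recombined allele, and compare liver-to-body weight ratios in a few mice per group. Hepatic Tsc1 loss impairs fasting ketogenesis, though whether that matters in your cross is uncertain. Check body condition daily during restriction, and refeed and call the vet if any look unwell.

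3. Make effort-based choice your next operant experiment, with earned pellets alongside free chow. Working less but eating more chow supports effort aversion, while less of both suggests reduced appetite or illness, including seizures.

4. If motivation holds up, delete Tsc1 selectively using retrograde Flp in striatum and Flp-dependent Cre in prefrontal cortex, which also spares the liver. A negative adult result would still leave a developmental effect possible.

For now, your student can write "reduced progressive ratio responding with intact acquisition."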